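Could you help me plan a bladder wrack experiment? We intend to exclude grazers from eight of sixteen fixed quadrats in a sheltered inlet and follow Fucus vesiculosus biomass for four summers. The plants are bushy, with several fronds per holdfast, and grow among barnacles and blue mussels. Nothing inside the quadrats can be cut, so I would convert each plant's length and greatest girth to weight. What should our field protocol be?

A straight conversion from greatest girth could report a good year for mussels as a good year for wrack. In the related Ascophyllum, field experience suggests that settled mussels enlarge this girth and that heavily fouled shoots are hard to part without breaking. With girth squared in the formula, a reading 10% too large adds 21% to the estimate. Your plants are similar enough that I would build the series on girth at the base. It takes little handling, although how much error it avoids has not been established.

At every visit, beginning with the first, measure plants over 10 cm from the holdfast to the longest tip. Pass a tape around all their fronds 2–3 cm above the holdfast, always at the same height and tension, and note any fouling. Take length alone for plants of 2–10 cm, and count the smaller ones. Add greatest girth only while the fronds part without damage.

Make a calibration for your own species. Measure plants across the size range outside the quadrats, then harvest, clean and weigh them. Regress log mass on log(length × basal circumference), using log length for the 2–10 cm class. Back-transform the predictions with a bias correction, add them up for each quadrat and divide by its area. Be prepared for a looser fit, since in harvested Ascophyllum the basal predictor has about twice the log-scale scatter of length × greatest girth squared.

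To settle which girth to analyse, find about 20 heavily fouled plants outside the quadrats. Measure length and both girths twice in place, noting breakage, then harvest, clean, remeasure and weigh them. Accept a girth if taking it breaks nothing and the readings agree between repeats and after cleaning. If greatest girth qualifies, prefer it, while continuing the basal records. If only the base qualifies, use the base. If both read high, keep the gentler basal measurement and estimate its bias from these plants' predicted and actual weights.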